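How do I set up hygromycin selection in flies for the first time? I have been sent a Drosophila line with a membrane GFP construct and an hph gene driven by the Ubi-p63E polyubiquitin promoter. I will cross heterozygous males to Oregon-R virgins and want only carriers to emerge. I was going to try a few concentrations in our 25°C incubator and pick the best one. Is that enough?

Yes, a dose series at 25°C is the right approach. Hygromycin selection can need an extra step when hph is driven by Hsp70, because the uninduced promoter may supply too little enzyme and carriers then die along with their siblings. Those lines are given repeated 37°C heat shocks during development. Your gene is driven by a polyubiquitin promoter, which is constitutively active, so there is no induction step to add.

1. Dispense 8 mL of food per vial and dry it overnight. Poke about 20 holes three-quarters of the way down.
2. Add 160 µL of aqueous hygromycin B at 50 times each intended final concentration, using water alone for the vehicle controls. Allow 48 hours for it to soak in.
3. At each concentration, including zero, set up four vials of your cross and four of Oregon-R alone, with three pairs in each.
4. Keep everything at 25°C, remove the parents on day 7, and count emerging adults through day 21.
5. For each cross and dose, divide the adults on drug by the adults on vehicle to get relative survival.
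6. Choose the lowest concentration that leaves no Oregon-R survivors and does not appreciably reduce carrier survival. Since half the offspring of your cross inherit the construct, its relative survival should be near 50%.
7. Check survivors by PCR. Every one should be a carrier.

If non-carriers get through, raise the dose. If relative survival is well below half, try a lower dose that still clears the Oregon-R vials.

When you scale up, expect carrier females per vial to equal the vehicle yield multiplied by one quarter and by the fraction of carriers that survive the drug. Divide the number you want by that figure, and add a few vials for missed virgins and infertile crosses.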